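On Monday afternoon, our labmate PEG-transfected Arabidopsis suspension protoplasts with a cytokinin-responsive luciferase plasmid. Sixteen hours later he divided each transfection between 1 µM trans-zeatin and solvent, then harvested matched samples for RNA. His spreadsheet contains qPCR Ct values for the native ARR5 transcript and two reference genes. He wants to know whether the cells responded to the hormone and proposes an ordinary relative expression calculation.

These Ct values come from RNA that was present in the cells at harvest, copied into cDNA and amplified. The more ARR5 transcript a sample held, the earlier its fluorescence crossed the threshold. Luciferase protein contributes nothing to that measurement.

The sixteen-hour rest would matter if he were measuring light. In transfected suspension protoplasts, the reporter is expressed without hormone, and enzyme accumulated overnight probably masks new synthesis. For that readout, one starts with luciferin at about 6 hours and hormone at 7. He measured an endogenous transcript, however, and the cells' own cytokinin targets remain inducible after an overnight rest. His proposed analysis is appropriate, and he can proceed as follows.

1. Inspect the melt curves and the controls lacking template or reverse transcriptase, to exclude stray products and contaminating DNA.
2. Confirm that the reference genes are steady across treatments and that all primer pairs amplify with efficiencies near 100%. Otherwise, choose better references or correct for efficiency.
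3. Average the technical replicates for each gene in each sample.
4. Calculate ΔCt by subtracting the mean Ct of the two reference genes from the ARR5 Ct.
5. For each transfection, calculate ΔΔCt as the treated ΔCt minus the matching solvent ΔCt.
6. Convert this to fold change using 2^(−ΔΔCt).
7. Summarize across independent transfections, calculating the mean and confidence interval on the ΔΔCt scale before converting them to fold changes.

A consistent rise in ARR5 over the solvent control shows that the cells responded. He has no reason to repeat the experiment with a shorter rest to answer that question.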